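Intercalators that destabilize nucleosomes, including doxorubicin, aclarubicin and CBL0137, activate an integrated p53 reporter in cultured human cells that lack functional p53. CBL0137 also induces endogenous p53 targets largely without p53, although some remain partly dependent on it. Confirming a reporter result by qPCR can therefore credit p53 with a response that does not need it, even when p53 protein rises too. Be alert whenever you infer a transcription factor's activity from a reporter or target transcripts after adding a DNA-binding compound.

Reporter activation without p53 tracks how strongly a drug evicts histones and is weaker with doxorubicin than with aclarubicin. DNA breaks alone do not produce it. One possible explanation is that nucleosome loss directly triggers transcription at promoters holding paused polymerase. Alternatively, the reporter may be nonspecifically desilenced while another stress-activated factor drives the endogenous genes.

1. Use matched wild-type and p53-deficient cells before calling a response p53-dependent. Pooled, verified knockout clones and dominant-negative p53 are both workable.

2. Results differ between labs, so check your own system. Treat both populations for 24 hours with vehicle, a close dose series of your compound, and bleomycin or etoposide as a p53-dependent control, then measure the reporter and a few target transcripts. If your compound raises a readout clearly above vehicle and background in deficient cells while the control raises it only in wild-type cells, that readout alone is not evidence of p53 activity.

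3. Workable starting doses are 500 μg/ml of the bleomycin relative Zeocin and, for a histone-evicting control, 1 μM CBL0137. In wild-type HT1080 cells, the reporter response to CBL0137 peaks narrowly, around 0.5–1.5 μM.

4. Report absolute increase as well as fold induction for each genotype. Knockout can lower basal reporter activity over 500-fold, so equal fold induction need not mean equal output.

The effect is known for treatments of about a day, with the reporter in knockout and p53-mutant cancer cells, and with CBL0137-induced transcripts in cancer cells and primary fibroblasts. It may extend to endogenous targets after doxorubicin, to other histone-evicting compounds and to other transcription factors, so run the equivalent comparison in those cases too. Call the response p53-dependent if removing p53 abolishes it, and report a p53-independent component if it persists. Without that comparison, report only that the reporter and transcripts rose.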